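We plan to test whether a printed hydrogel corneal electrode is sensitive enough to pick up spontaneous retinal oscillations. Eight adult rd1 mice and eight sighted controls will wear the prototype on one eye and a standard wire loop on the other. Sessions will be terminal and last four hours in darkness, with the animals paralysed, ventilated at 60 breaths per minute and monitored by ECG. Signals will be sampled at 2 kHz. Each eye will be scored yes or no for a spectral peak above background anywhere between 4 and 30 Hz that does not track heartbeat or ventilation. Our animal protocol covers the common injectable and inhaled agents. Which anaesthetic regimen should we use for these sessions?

Each eye receives a simple yes or no, so the anaesthetic must leave an oscillation there to detect. If it silences the retina, both electrodes will read negative and we will learn nothing about the prototype.

Isoflurane is attractive for four hours of ventilation because its depth is easy to control. However, the rd1 rhythm is thought to arise among electrically coupled amacrine and bipolar cells. Volatile agents can weaken gap junction coupling and strengthen inhibition, so suppression is a real risk. Recording both eyes together would not protect us, since both receive the drug. Propofol and barbiturates raise a similar concern about inhibition.

Ketamine with xylazine acts mainly through NMDA and alpha-2 receptors, which are less central to that generator. It could shift the frequency, but your broad scoring window tolerates this. It could also promote brain rhythms that reach the electrodes, although sighted controls should help expose such peaks, and a reference near the eye should limit pickup.

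Xylazine slows the heart, but the beat and its harmonics would fall in your band under any regimen, and the ECG identifies them. Ventilation is fixed at 1 Hz, making its harmonics recognisable, and sampling is ample. The practical difficulty is that repeated injections would make depth fluctuate, while paralysis hides the reflexes that warn of lightening. Continuous delivery addresses much of that.

I would use ketamine and xylazine in both groups, inducing with about 100 and 10 mg/kg intraperitoneally, then maintaining with a ketamine-based infusion containing less xylazine, at rates agreed with your veterinarian and with normal warming. Establish stable surgical depth before paralysis, then deepen anaesthesia whenever heart rate rises to a pinch. In the first rd1 mouse, confirm that the wire loop detects a peak before committing the rest. I am moderately confident that this will preserve the oscillations better than isoflurane, though that is an expectation from mechanism.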